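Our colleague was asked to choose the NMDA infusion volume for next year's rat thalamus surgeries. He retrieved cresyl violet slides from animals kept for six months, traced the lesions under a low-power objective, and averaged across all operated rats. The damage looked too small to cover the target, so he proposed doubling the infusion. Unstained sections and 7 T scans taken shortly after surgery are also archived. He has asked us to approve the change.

The increase is not yet justified, because the existing lesions may be large enough. Glial staining conceals the edge of neuronal loss in cresyl violet. Expect outlines like his to contain only about half the damage, with a greater shortfall after six months. Doubling the infusion could needlessly destroy neighbouring nuclei.

He should label the remaining sections for NeuN, choose a random starting section, and outline everything devoid of neurons, including scar. With every fourth 40 µm section, multiplying the area total by 0.16 mm gives the volume from which to judge coverage.

His average may also include failed infusions, which call for better delivery. Any T2 scans from about one hour will help identify them. Successful infusions show their fullest, clearly bounded bright region then, while failures and vehicle injections show very little. That region cannot establish coverage, since it is around fivefold larger than the lasting damage, with wide variation between rats.

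These effects have not been uniform across laboratories. He should therefore compare both stains and the scans within the same animals, then reconsider the dose using successful lesions only.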